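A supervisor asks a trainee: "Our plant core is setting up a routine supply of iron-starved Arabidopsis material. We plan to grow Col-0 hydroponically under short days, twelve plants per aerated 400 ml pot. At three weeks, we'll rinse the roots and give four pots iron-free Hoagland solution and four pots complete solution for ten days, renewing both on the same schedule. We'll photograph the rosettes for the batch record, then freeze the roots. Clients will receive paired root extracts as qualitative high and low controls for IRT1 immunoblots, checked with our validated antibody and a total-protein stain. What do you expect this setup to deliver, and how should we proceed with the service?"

We expect iron withdrawal to induce IRT1 strongly in roots within a few days. Rinsing leaves some iron in the root cell walls, and the salts contribute traces, but ten days of growth should draw that down. The young leaves should turn yellow, while plants given three weeks of complete nutrition should still have living roots to harvest.

We also need the low control to stay low, so let's ask whether twelve plants could exhaust the iron in 400 ml. Recipes vary, but even a modest 25 µM gives us about 560 µg per fill. If we generously guess 300 mg fresh weight per short-day plant at harvest, we have roughly 0.36 g of dry matter per pot. At around 100 to 200 µg of iron per gram, the plants need about 35 to 70 µg over their whole lives. One fill holds many times that, and we are renewing it, so crowding should not starve the controls. Renewal also limits pH drift and loss of soluble iron, and both groups are aerated. A faint IRT1 band in replete roots is normal and suits a low control.

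Starvation will change more than IRT1, including root growth, uptake of zinc and manganese, and possibly housekeeping proteins. Those changes would matter if we were isolating a mechanism or promising a precise fold difference, but we are supplying a qualitative pair, and our total-protein stain avoids relying on any single reference protein. IRT1 also varies over the day and, as a membrane protein, can be extracted poorly. Neither is likely to erase so large a contrast, and our check with the validated antibody would reveal a weak batch before it reached a client.

We should get a strong band from the starved roots and a faint or absent one from the replete roots. The risk of supplying a misleading pair is low, so we go ahead with the service as planned.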